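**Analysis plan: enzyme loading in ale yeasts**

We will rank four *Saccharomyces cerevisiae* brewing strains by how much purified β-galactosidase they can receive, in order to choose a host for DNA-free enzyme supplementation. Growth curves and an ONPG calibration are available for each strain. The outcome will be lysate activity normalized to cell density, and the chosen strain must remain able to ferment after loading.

A ranking made from spheroplasts could mistake tolerance of digestion for capacity to take up enzyme. We will keep cells intact, because Xfect delivers this protein about equally well with the wall present. Buffer and growth phase matter more, and their optima are unestablished for ale strains. Each strain will therefore be loaded at early and mid-log phase, in PBS and in salt-free 10 mM MES, pH 6.0. We will rank activities after trypsin removal of surface protein and subtraction of peptide-free controls, checking free enzyme for buffer effects.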